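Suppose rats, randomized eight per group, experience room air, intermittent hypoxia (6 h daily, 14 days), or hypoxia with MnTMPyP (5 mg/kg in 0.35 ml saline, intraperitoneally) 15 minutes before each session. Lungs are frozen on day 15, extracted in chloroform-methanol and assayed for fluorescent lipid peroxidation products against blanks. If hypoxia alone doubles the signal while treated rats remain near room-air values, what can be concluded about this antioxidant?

If we set the room-air signal at one, hypoxia takes us to two, and hypoxia with MnTMPyP brings us back to about one. Any alternative explanation therefore has to remove about half the fluorescence in a hypoxic lung.

Only the treated rats are described as receiving injections, so we should consider the saline and handling. A volume of 0.35 ml is roughly 1 ml/kg in an adult rat, a tiny part of its daily water turnover, and saline has no meaningful antioxidant activity. Repeated restraint and needle sticks would, if anything, tend to add oxidative stress. A saline-injected hypoxia group would make the comparison tidier, but it is very unlikely that the injections erased a doubling.

Could the drug interfere with the measurement? MnTMPyP is a strongly coloured porphyrin, so enough of it in the cuvette could absorb the emitted light. However, we collect the lungs about a day after the last small dose, and this highly charged, water-soluble compound should largely stay out of the chloroform phase containing the lipid products. Halving the signal would need an absorbance of roughly 0.3 from carried-over drug, which is implausible here.

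Meanwhile, the intended explanation fits well. Repeated hypoxia and reoxygenation generate superoxide and downstream oxidants that attack membrane lipids. MnTMPyP is a superoxide dismutase mimetic, and we give it just before each exposure, when it can intercept that chemistry.

We can reasonably conclude that MnTMPyP pretreatment at 5 mg/kg largely prevents the rise in lung lipid peroxidation caused by intermittent hypoxia, as measured by these fluorescent products. That supports effective antioxidant action in the animal and is consistent with a role for superoxide or its products. It doesn't identify the source of the oxidants or tell us whether the drug would reverse established damage.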